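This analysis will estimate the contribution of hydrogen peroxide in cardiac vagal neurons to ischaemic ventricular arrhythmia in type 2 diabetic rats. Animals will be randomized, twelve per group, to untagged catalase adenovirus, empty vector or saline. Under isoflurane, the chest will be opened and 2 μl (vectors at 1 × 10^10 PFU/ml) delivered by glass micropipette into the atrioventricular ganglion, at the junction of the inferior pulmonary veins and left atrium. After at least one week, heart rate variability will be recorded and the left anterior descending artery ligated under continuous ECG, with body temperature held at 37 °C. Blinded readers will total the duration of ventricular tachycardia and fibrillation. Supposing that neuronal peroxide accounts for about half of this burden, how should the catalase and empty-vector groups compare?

The first question is what the injectate reaches besides neurons. Adenovirus transduces heart muscle readily, and catalase in ischaemic ventricular myocytes could reduce arrhythmia independently of the vagus, which the empty vector would not control for. To matter, however, it would have to reach a substantial part of the territory supplied by the left anterior descending artery. The dose is only 2 μl, or 2 × 10^7 PFU, placed in a fat pad behind the atria. Leakage should mostly reach adjacent fat and atrial tissue, while virus escaping into blood would be diluted and cleared largely by the liver. The vector does not replicate and catalase is not secreted, so meaningful ventricular protection is unlikely.

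The handling also has effects of its own. Thoracotomy, pipette puncture and viral capsid can injure or inflame the ganglion, and isoflurane alters autonomic tone and ischaemic tolerance. Both vector groups receive all of these, however, and the surgical anaesthetic is long gone after a week. The saline group will reveal any appreciable effect of the vector itself.

Finally, catalase might do more or less than intended. It carries no tag with side effects, and its products, water and a trace of oxygen, are harmless here. It resides mainly in peroxisomes, but peroxide crosses membranes, so excess enzyme still acts as a cellular sink. Incomplete transduction or clearance would trim the benefit without changing its direction.

The catalase group should therefore show a shorter total duration of ventricular tachycardia and fibrillation, approaching half the empty-vector value if clearance is efficient and somewhat more than half if it is partial. Vagal indices of heart rate variability should improve, and the empty-vector group should resemble saline. The comparison is a fair, possibly conservative, estimate of the contribution of ganglionic peroxide.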